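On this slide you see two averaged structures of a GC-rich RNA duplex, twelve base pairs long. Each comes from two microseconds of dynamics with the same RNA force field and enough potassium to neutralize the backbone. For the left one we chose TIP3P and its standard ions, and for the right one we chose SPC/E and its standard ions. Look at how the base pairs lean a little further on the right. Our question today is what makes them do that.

Most of you will say water. But open the parameter files. In one common family, potassium's radius parameter is 1.71 Å for TIP3P and 1.59 Å for SPC/E, and the well depths differ too. That second potassium spends more time touching phosphates and the major groove, plausibly easing the repulsion between the backbones. You can have the same number of ions in the box and different numbers on the RNA.

So draw a two-by-two grid, with waters as rows and ion sets as columns. We have only the diagonal. Simulate the other two cells as controls, with matching boxes and ion counts, and repeat the runs to learn your noise. Ignore two pairs at each end when measuring inclination.

The difference between column means is the ion effect, and the difference between row means is the water effect. If the rows show different ion effects, you have an interaction. Now count cations within about 3.5 Å of the RNA. Do binding and inclination both follow the columns?

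Expect ions to dominate, with water playing a smaller part. Few duplexes have been tested, so let your own grid decide.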